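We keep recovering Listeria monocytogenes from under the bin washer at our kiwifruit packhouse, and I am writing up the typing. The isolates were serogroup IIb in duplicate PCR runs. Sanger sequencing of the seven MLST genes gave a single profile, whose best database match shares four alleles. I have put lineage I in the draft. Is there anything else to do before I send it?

The IIb marker, ORF2819, occurs in some lineage III strains as well as in lineage I, so agreeing duplicates cannot separate them. Lineage III can be frequent in packhouses, and your profile has no close relative to vouch for it.

Change the draft to "lineage unconfirmed (I or III possible)." Concatenate your seven sequences, align them alongside references covering all four lineages, and run a neighbor-joining analysis. Report whichever lineage clearly contains your isolates, noting IIb separately. If placement is shaky or varies between genes, get a genome first.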